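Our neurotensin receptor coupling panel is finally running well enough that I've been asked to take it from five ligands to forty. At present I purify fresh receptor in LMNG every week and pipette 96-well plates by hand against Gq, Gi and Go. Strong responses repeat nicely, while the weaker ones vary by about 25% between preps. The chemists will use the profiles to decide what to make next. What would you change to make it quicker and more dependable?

I'd replace the weekly purification with one large frozen batch, which saves the most time and removes your likeliest source of variation.

1. Pool enough receptor for the campaign plus repeats, and snap freeze single-use aliquots with 10 to 20% glycerol. First compare fresh and thawed material using a weak agonist. If freezing hurts, try adding CHS or moving to nanodiscs. Bank single lots of G proteins too.

2. Move to 384-well plates with an electronic multichannel or dispenser. Forty ligands at ten concentrations in duplicate against three G proteins take about nine plates with controls. Use low-binding plastic for peptide dilutions.

3. Put a neurotensin 8-13 curve, a weak agonist, vehicle and wells without receptor on every plate. Normalize to the full agonist, aim for Z′ above 0.5, and track the weak agonist for drift.

4. Keep the reference response within the assay's linear range. A saturated signal can make strong agonists look reproducible while hiding differences between preps.

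5. Validate with your original five ligands, then run the forty on three separate days with varied plate positions. If many are likely to be inactive, triage at two concentrations first.

6. Before the chemists pursue a ligand that looks selective, retest it in nanodiscs or bicelles alongside vehicle and the reference. Detergent, even with CHS, may reproducibly suppress one G protein response for a particular ligand. If lipid restores missing responses, move the panel into lipid.

Give the chemists pEC50 and relative Emax with confidence intervals, labeled as LMNG or lipid, plus the smallest difference your repeats can resolve. Mark marginal responses as below quantification, so nobody designs around selectivity that is really noise.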